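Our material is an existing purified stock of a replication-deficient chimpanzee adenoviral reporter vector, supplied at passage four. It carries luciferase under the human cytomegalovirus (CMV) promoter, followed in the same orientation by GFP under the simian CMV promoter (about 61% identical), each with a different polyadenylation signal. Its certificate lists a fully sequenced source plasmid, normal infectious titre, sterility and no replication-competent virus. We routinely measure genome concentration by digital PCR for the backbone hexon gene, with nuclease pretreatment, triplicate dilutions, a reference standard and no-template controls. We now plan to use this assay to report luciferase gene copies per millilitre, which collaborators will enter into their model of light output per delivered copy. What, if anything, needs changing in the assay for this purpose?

The assay is well controlled for what it counts. Nuclease removes unpackaged DNA, dilutions reveal inhibition, and the standard and blanks cover run performance and contamination. Replication-competent virus could contribute hexon without luciferase, but the certificate addresses that. The remaining assumption is that every packaged hexon gene still travels with a luciferase gene.

That was true of the sequenced plasmid, but the genome has since been through rescue and four passages. Luciferase lies between two related promoters in the same orientation, so recombination between them would delete it and leave a hybrid promoter driving GFP. The different polyadenylation signals do not close this route. An overall identity of 61% makes recombination less efficient, but it is an average, and CMV enhancers contain conserved, repeated motifs that may offer short matching stretches. Adenovirus recombines readily during replication, and even a rare deletion could expand if shedding a strongly expressed gene gave it a growth advantage.

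Such a particle would retain hexon, resist nuclease, infect normally and remain replication-deficient. It would probably express GFP too. It would therefore pass every listed check, while the intact remainder would still make the stock produce light. The deleted fraction may be small, but nothing supplied measures it. If it were 30%, the collaborators would underestimate light output per luciferase copy by 30%, despite excellent agreement between replicates.

Hexon alone therefore cannot support the proposed figure. I recommend adding a digital PCR target within the luciferase coding sequence, duplexed with hexon under the existing nuclease treatment, and confirming on the linearized source plasmid or another template carrying both targets equally that it reads one to one. The value reported should be the directly measured luciferase copies per millilitre.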